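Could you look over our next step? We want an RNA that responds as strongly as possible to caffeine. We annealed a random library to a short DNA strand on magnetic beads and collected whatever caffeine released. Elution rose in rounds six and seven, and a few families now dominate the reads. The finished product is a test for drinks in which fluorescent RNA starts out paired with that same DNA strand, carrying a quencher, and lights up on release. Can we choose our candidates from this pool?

Yes, this is the right pool to choose from.

What you ran is Capture-SELEX, and it loses aptamers that tuck the docking sequence into their own fold. That matters when the aim is the strongest riboswitch in cells, where an RNA can regulate very well without ever pairing with the DNA strand. For that aim, I would add a selection on ligand-coupled resin and search its late pools for rare outliers.

Your test, though, begins with the RNA paired to the very strand you selected on. An aptamer that cannot dock would not be quenched and could give no release signal. The washes have therefore removed nothing of that kind that you could use.

1. Stop selecting, since elution has risen twice and further rounds may only narrow the pool.
2. Prepare labelled representatives of each family, including some less abundant ones.
3. Anneal each to the quencher strand and titrate caffeine alongside a buffer-only control.
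4. Rank them by signal over background at the concentrations you need to detect.
5. Check the leaders against theobromine and theophylline, and then in real drinks.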